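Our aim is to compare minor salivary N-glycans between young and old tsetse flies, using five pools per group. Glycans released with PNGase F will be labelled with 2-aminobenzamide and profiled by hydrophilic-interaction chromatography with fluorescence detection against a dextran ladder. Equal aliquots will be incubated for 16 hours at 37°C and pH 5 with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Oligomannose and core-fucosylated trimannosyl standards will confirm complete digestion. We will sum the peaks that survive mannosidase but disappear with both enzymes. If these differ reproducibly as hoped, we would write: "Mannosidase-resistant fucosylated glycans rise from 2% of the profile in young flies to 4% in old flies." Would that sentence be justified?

The detector counts one 2-aminobenzamide label per glycan, so peak area gives molar share and the ladder gives retention in glucose units. Neither identifies fucose. My assignment rests entirely on a peak disappearing when I add the kidney preparation.

I could miss real fucosylated glycans, because PNGase F does not release those with core α1,3-fucose, which insects can make. That limits the claim to the released profile but doesn't invalidate a comparison within it. Incomplete digestion is covered by the standards.

Next I need to consider what counts as surviving. Mannosidase trims fucosylated trimannosyl glycan to a fucosylated core with one mannose, which then shifts with fucosidase. That product comes from a sensitive parent, but comparison with the buffer aliquot lets me exclude newly formed signal.

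What would truly resist mannosidase? An obvious candidate is a glycan whose mannose arm is capped by N-acetylglucosamine, with or without fucose. The fucosidase is purified from kidney, which is rich in lysosomal glycosidases, including β-N-acetylhexosaminidase. Sixteen hours at pH 5 would suit even a trace of that enzyme. It would remove the cap, the mannosidase in the same tube would remove the exposed mannose, and a peak that never contained fucose would disappear exactly as my rule requires.

Would my controls reveal this? Neither standard has terminal N-acetylglucosamine, so both would digest perfectly. Five pools would simply reproduce the artefact. I don't know that this lot is contaminated, but nothing stated excludes it, and a rise of two percentage points in capped, non-fucosylated glycans could produce the whole result.

I can separate these explanations by seeing whether such a glycan is attacked and where the lost signal goes. Simple defucosylation should give a matching gain one fucose earlier, whereas uncapping followed by mannose removal should give a larger shift.

The sentence would not yet be justified. I would run a non-fucosylated, N-acetylglucosamine-terminated standard through the same digests, replacing the fucosidase if adding it causes any further shift. I would then count only surviving peaks whose lost area reappears at the expected defucosylated position, and report the rise among PNGase F-released glycans if it remains.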